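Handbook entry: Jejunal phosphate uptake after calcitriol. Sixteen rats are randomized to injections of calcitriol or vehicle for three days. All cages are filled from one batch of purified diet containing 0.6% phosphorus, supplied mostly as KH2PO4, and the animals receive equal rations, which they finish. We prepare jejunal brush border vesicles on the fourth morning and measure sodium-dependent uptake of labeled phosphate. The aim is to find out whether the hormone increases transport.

1. Check what differs between the groups' food. When one group receives extra dihydrogen phosphate, it also receives extra acid, which a sodium chloride control cannot mimic. Such experiments need monobasic and dibasic salts blended to a common diet pH. Whether acidity actually changes the intestinal response is unsettled, so those experiments should test both formulations.

2. Use the diet as supplied. Here every rat eats the same amount of the same batch, so the salt and its acid load are identical across groups. Reformulating would remove no confounder.

3. Sample both groups at the same interval after feeding, alternating between treatments. This keeps meal timing from being mistaken for a hormone effect.

4. Measure initial uptake with and without sodium, subtract, and normalize to protein. Average replicates within each rat, because the animal is the experimental unit.

5. Compare the group means and give a confidence interval. Attribute a difference to calcitriol treatment, state the diet used, and limit the conclusion to membrane transport, since vesicles do not measure absorption between cells.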